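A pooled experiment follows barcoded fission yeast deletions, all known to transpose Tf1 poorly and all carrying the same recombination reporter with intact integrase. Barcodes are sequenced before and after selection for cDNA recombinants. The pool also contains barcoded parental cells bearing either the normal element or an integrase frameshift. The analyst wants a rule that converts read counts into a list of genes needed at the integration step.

The usual rule accepts any deletion enriched as much as the frameshift, but that control also lacks integrase protein, which promotes recombination without catalysis.

Assuming comparable growth, barcode enrichment tracks recombinants per cell. Define R as a strain's after-to-before read ratio divided by wild type's.

When integration is blocked, write R ≈ E × P × F. Here F is the frameshift signal, P is the protein's boost, and E is the relative efficiency of cDNA supply and recombination. A pure integration block has E = 1, giving the baseline B = P × F. Hence E ≈ R/B.

For Tf1, expect P near 1.5. A deletion matching the frameshift therefore has E near two-thirds, a third below normal.

To measure B, add barcoded parental strains carrying several active-site substitutions, verified to abolish integration and preserve protein, and average their R values. Set the cutoff slightly below B according to their scatter. Retest passing deletions individually, setting aside those with Gag or integrase down at least twofold. Recombination may not scale with nuclear cDNA, so E only roughly identifies late-step candidates.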